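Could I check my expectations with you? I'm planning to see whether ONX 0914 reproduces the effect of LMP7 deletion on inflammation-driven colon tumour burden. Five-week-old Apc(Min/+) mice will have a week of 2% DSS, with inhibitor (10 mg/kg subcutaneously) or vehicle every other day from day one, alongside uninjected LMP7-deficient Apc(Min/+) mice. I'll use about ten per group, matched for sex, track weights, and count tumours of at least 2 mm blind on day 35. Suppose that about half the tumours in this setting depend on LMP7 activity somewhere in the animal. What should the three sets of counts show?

If I imagine these counts misleading me despite normal-looking weights and vehicle controls, I first suspect the DSS. Losing LMP7 could soften the colitis and so reduce tumours without acting on tumour cells at all. That may well contribute substantially, but the question concerns inflammation-driven burden and LMP7 activity anywhere in the animal. Protection from colitis is therefore a legitimate route to the effect, and dosing from day one covers it. It would only mislead me if I claimed an action on established tumours.

Next I wonder whether drug and deletion are equivalent. Knockout cells substitute the constitutive subunit, whereas ONX 0914 blocks assembled immunoproteasomes and also inhibits some LMP2. Activity recovers partly between doses, too. To lose the effect, that recovery would have to restore most of the inflammatory drive, which seems unlikely with an irreversible inhibitor at a standard anti-inflammatory dose. I would allow for a modest difference in either direction.

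Finally, the knockouts escape injections and may have different gut flora or drink different amounts of DSS. That could shift their counts, so I would share bedding and check intake, but it leaves the inhibitor versus vehicle comparison intact.

I expect vehicle mice to have the most tumours, with both inhibitor-treated and LMP7-deficient mice at roughly half that number, probably indistinguishable with ten per group. If vehicle mice averaged twelve, I would expect about six in each. That would show the drug reproducing the deletion's effect on tumours of at least 2 mm, without identifying the responsible cell type.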